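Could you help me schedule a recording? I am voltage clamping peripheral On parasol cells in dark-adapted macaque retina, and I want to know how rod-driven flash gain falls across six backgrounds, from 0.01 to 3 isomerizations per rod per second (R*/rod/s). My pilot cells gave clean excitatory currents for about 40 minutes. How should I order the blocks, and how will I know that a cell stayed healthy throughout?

Dark gain in these cells depends strongly on the light they have already seen. A circuit nonlinearity suppresses weak responses in darkness, holding gain slightly below its peak, and appears to weaken after exposure even with negligible bleaching. A fading cell can therefore look healthy when you return to darkness. Recovery time is poorly known, so do not count on a short wait.

1. Start with fresh tissue, and collect every dark response, at several flash strengths, before any background.
2. Immediately measure gain at 0.05 R*/rod/s, where weak responses scale linearly. This is your health check.
3. Repeat that block with identical flashes after each of your six backgrounds. After the brighter ones, wait for its gain to plateau.
4. On the test backgrounds, give 10 ms flashes once per second, scaled to evoke similar, unsaturated currents.
5. Calculate gain by subtracting each trial's preflash baseline and dividing by flash strength.
6. Discard stretches where the check shifts persistently beyond its trial-to-trial uncertainty.

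Report gain relative to the 0.05 background. If you also normalize to darkness, use only the opening block and state its flash strength.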